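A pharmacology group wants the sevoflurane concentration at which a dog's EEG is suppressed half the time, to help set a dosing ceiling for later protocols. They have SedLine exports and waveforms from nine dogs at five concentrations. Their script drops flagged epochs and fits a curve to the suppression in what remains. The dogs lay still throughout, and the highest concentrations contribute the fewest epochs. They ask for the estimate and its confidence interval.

The telling detail is that data disappear at high concentrations in motionless dogs. SedLine sometimes treats nearly flat EEG as artifact, so the losses may depend on the very quantity being estimated.

Let s be the true fraction of time suppressed. Suppose the script removes a fraction a of suppressed time and a fraction b of other time. The suppressed share of what survives is then:

s′ = s(1 − a) / [s(1 − a) + (1 − s)(1 − b)]

When a exceeds b, s′ is too small. If s and a are both one half and b is zero, s′ is one third. The curve then reaches one half at too high a concentration, and the ceiling is set too high.

No standard correction exists, because a is unpredictable. Average artifact at peak suppression can lie well above awake levels under sevoflurane and below them under isoflurane or propofol, for reasons unknown. Since a can be near zero while s is large, scarce flags offer no reassurance either. Suppression must be recovered directly.

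1. Align waveforms, artifact, suppression ratio and muscle activity for all epochs.
2. Review the dropped ones. Reinstate flat EEG with little muscle activity and acceptable impedance. Exclude stretches made unreadable by movement or faulty contact.
3. Calculate 100 × suppressed time / total time from the readable trace, and compare it with the monitor's ratio.
4. Summarize by dog and concentration, and plot each dog's artifact against suppression and muscle activity.
5. Refit the curve, resampling whole dogs for the interval.
6. Report the estimate with and without the original filter, along with losses and blood pressure at each concentration.

Evidence for this flagging is limited, so check whether it subsides as continuous EEG resumes with the electrodes undisturbed.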